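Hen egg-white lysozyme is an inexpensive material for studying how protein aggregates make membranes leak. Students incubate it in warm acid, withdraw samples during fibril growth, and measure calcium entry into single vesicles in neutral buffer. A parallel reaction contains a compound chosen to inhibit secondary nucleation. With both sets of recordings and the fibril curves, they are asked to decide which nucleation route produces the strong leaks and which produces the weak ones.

First count strong and weak events separately in the uninhibited reaction, and plot each beside fibril mass from the early lag onwards. Do this at several protein concentrations. Secondary nucleation needs fibril surface, so its products should rise as fibrils grow. A population that rises substantially earlier is likely to be primary.

Check that reading by adding about 2% fibril seeds. If the lag largely disappears, secondary products should dominate. Then use a second, chemically unrelated inhibitor of secondary nucleation, comparing reactions at their own half-times. It should reduce the population that seeding favoured.

Simply labelling whatever the first compound removes as secondary can reverse the answer. A compound may neutralise finished primary oligomers so effectively that they vanish from the assay, while secondary products remain detectable. Suppression greater than the change in fibril kinetics predicts is the warning sign. Test for it by adding the compound to preformed aggregates and recounting both classes.

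These patterns were established with Aβ42 and may differ for lysozyme. If the tests disagree, or only inhibition data exist, record the origin as unresolved.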